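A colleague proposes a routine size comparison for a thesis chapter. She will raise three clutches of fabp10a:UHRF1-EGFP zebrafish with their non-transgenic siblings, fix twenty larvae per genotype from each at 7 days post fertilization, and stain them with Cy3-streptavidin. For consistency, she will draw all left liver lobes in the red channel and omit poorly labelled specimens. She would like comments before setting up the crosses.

Draw the transgenic lobes from EGFP, and reserve the red channel for the siblings. By day 7, these transgenic livers can be blank in Cy3 yet plainly outlined in green, while sibling livers stain normally. Her plan would then underestimate one genotype only, and her exclusion rule could remove all sixty transgenics.

Using a single stain seems consistent, but streptavidin binds endogenous biotin, so the signal varies with the contents of the hepatocytes. A dark liver most likely means that UHRF1 has worn down specialised functions, biotin enrichment among them, with something like poorer access of the reagent to altered tissue a less likely alternative. Both would leave her with a red area that misrepresents the organ.

I would revise the rest of the plan in four ways.

First, she should add a day 5 sample from each clutch. The two labels yield comparable transgenic areas at that age, which is the basis for using a different one in each genotype.

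Second, she should stain both genotypes together at each age and record how many livers stay dark. Those animals belong in the analysis.

Third, she should take a differential interference contrast image or add a nuclear counterstain, then compare the anatomical area with each label's area on days 5 and 7. A small green lobe at the endpoint may be an accurate picture of a small liver, or it may omit altered tissue that the fabp10a-driven reporter fails to mark, inflating a real deficit. Anatomy separates those readings, and it should supply the measurements for everyone if neither label matches it.

Finally, her chapter should name the label used for each genotype, and any comparison of transgenics between clutches should rely wholly on EGFP.

She should go ahead with the crosses on this revised plan and drop the exclusion rule.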